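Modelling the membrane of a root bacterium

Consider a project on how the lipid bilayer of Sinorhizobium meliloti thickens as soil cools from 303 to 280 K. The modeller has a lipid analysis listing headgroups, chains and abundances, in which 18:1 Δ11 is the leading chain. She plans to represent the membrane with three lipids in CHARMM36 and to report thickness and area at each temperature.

Modellers usually keep the commonest chains, but in some bacterial mixtures this modestly exaggerates order, particularly on cooling. Experience differs among laboratories, so this membrane needs its own test. Preserve the measured saturated-chain fraction, even if that leaves a lipid without saturated chains. Then compare area, thickness and tail order between replicated complete and simplified bilayers at 280 K. Retain native chains if they agree. If simplification raises order, first try substituting 18:1 Δ9 for Δ11. Accept the substitute if it restores the required properties, and otherwise model the complete composition.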